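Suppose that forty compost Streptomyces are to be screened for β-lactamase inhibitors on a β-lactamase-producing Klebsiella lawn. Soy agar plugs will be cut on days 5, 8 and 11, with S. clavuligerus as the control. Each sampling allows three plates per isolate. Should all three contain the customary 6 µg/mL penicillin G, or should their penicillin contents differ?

Missing the production peak is the usual worry, but three sampling days cover that reasonably well. More troubling is letting one concentration, suited to a powerful performer, judge unknowns. Anything below a test's threshold reads as zero. The yeast membrane-linking complex CORVET, for example, looks inactive on vesicles made for its less demanding relative HOPS, because it needs much more of one lipid.

Here the undemanding relative is S. clavuligerus. A weaker producer probably leaves enough enzyme working to clear a little penicillin, so identical plates could all wrongly reject it while the control looks excellent.

Choose the second design, because inhibition invisible at 6 µg/mL can appear at 60. Add 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar, giving 0, 6 and 60 µg/mL. Provided the lawns grow evenly, treat a zone found only at 60 as a candidate weaker inhibitor.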